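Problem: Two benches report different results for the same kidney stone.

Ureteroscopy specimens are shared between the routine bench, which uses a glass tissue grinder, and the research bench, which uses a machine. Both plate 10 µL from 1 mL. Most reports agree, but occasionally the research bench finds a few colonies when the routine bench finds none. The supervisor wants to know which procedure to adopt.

Prefer one bead-beating cycle with metal beads, lasting 15 seconds at about 8,000 rpm. Stone counts can sit near the 100 CFU/mL plating limit, so organisms left in coarse fragments can mean no growth at all. Brief beating appears to free more cells than it kills, whereas brief grinding may miss roughly a quarter of positives. That figure is provisional, so confirm it on randomized, equal-mass portions with processing blanks. Apply the exact McNemar test to the stones on which the methods disagree, because good overall agreement can hide misses that all run one way.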